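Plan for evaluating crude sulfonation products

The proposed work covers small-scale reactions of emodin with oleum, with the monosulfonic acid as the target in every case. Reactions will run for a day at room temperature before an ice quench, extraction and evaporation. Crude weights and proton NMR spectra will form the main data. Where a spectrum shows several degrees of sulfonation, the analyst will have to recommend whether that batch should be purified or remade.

The recommendation will wait until the crude has been stirred and measured again. Di- and trisulfonated emodin in the worked-up oleum product lose their extra sulfonic acid groups within about three hours in acetonitrile/hexane at room temperature, leaving one monosulfonic acid. An immediate verdict would risk condemning a good batch or committing us to a needless separation.

1. Two equal portions of fresh crude will be weighed out. The first will be analysed at once by quantitative proton NMR with an internal standard.

2. The second will be stirred in acetonitrile/hexane for three hours at room temperature, evaporated in its entirety without heating, and analysed in the same way.

3. The moles of each component will be calculated as the moles of standard multiplied by the ratio of the component's integral per proton to the standard's integral per proton.

4. If monosulfonic acid accumulates as the others disappear, the main batch will receive the same treatment, with spectra beforehand and at one and three hours.

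5. Incomplete conversion will be followed for longer, while the appearance of emodin will call for an earlier stop. Signal loss without product gain will be investigated as possible precipitation or decomposition. An unchanged mixture will be separated, or the sulfonation adjusted.

6. Converted material will be purified on silica with 10:1 ethyl acetate/ethanol. Three aromatic protons and an [M−H]⁻ ion matching the calculated m/z of 349.0024 will support monosulfonation, and carbon and two-dimensional NMR will establish the structure.

A reader of this plan asks, "Can we really count on the stirring to work for our batches?"

Yes, you should expect it to, since this is the very system in which it works, giving about a three-quarters isolated yield. The exact time and yield are not guaranteed for each batch, which is why we follow the spectra. We will stir and remeasure before ordering any batch remade.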